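**Handout: predicting from labelled molecules**

Affinity tags let biochemists pull a receptor out of cells. On the cytoplasmic tail of the A2A adenosine receptor, however, a large tag means that much more agonist is needed for signalling, probably because G protein access is hindered. Antagonist binding remains normal.

Tandem mass tags let analysts compare peptide amounts between samples. Tagged phosphopeptides can escape enrichment tips that hold untagged ones, for reasons not settled, while purity and sample ratios look fine. In each case an attachment costs something that the routine check doesn't measure.

**Exercise**

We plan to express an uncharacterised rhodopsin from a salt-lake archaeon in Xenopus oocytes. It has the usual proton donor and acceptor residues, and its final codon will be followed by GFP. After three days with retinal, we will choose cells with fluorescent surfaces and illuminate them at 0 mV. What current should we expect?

**Solution**

The prediction comes from the native sequence, but the measurement uses a conjugate. Extra mass can spoil one property and spare others. GFP corresponds to the two tags, surface fluorescence to the reassuring binding or purity, and photocurrent to what may be lost. Expect outward current if the fusion works, but a weak or absent response would not exclude pumping.

A direct C-terminal fluorescent protein, or even an epitope, can abolish photocurrent. This rests on essentially one diatom protein, and many rhodopsins tolerate fusion, so the archaeal outcome needs testing. Clear currents require no redesign. Otherwise, compare two further constructs in the same batches. Leave one untagged. Give the other the gastric H+/K+-ATPase β-subunit leader at its N terminus, to aid delivery, and the Kir2.1 Golgi trafficking signal between rhodopsin and GFP. Current from either would show that the first result was a false negative.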